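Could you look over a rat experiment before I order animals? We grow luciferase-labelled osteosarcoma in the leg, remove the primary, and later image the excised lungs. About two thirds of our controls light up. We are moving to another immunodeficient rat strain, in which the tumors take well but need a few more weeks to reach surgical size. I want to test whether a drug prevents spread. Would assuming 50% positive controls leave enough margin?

A lung lights up only when it contains metastases large enough to detect. Slower growth could leave just as many rats affected but every lung dark, which extra animals cannot fix.

Make histology your primary endpoint. Pilot about ten untreated rats, resecting at your usual volume. Image every lung, then fix it and examine evenly spaced stained sections. Power the study on that histological incidence.

The evidence comes from mice and is mixed across laboratories, so check how many of your histology-positive lungs actually glow before trusting imaging.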